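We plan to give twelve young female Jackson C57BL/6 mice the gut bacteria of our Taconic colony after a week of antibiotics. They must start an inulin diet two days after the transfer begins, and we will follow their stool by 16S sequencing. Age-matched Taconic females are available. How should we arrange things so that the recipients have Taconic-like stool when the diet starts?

The usual approach is to gavage faeces and confirm that bacterial load has returned, but load cannot show whose bacteria are present.

To see why, write total load as L = D + N, where D counts donor-derived bacteria and N counts native ones. You care about D/L and which organisms make up D. L determines neither. It recovers within a day of gavage, and about four days after antibiotics stop even with no transfer at all.

Timing must therefore follow composition. In these mice, stool takes about a week to become Taconic-like after gavage, against one day of living with a donor. Only the latter fits a two-day window.

After antibiotics, give plain water for a day. Put each recipient with one untreated, age-matched Taconic female in a fresh cage with autoclaved bedding, food and water. Leave pairs together, since persistence after separation isn't established.

Pilot this in a few recipients for four weeks, including day two, comparing donor-specific and native stool variants against untreated mice from both colonies. Build the inulin experiment around co-housed pairs.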